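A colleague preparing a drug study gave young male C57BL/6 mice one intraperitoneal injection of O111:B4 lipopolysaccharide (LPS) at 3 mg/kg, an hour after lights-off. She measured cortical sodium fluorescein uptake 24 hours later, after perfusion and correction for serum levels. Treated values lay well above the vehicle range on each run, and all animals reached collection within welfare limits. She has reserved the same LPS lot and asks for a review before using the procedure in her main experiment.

Her procedure can go ahead as written. The thing to look for in this design is whether one injection provides both measurable leak and survival. Sometimes it cannot, with 3 mg/kg doing too little and 5 mg/kg killing animals. In that case, the better course is 2 mg/kg intraperitoneally an hour after lights-off on two successive evenings, followed by measurement 24 hours later. Experience with that regimen is mixed across laboratories, so anyone adopting it should verify it in a small cohort.

Her treated mice already separate from controls and tolerate the challenge. A second injection would add handling and change a working model. She should proceed as follows.

1. Keep the same age, sex, 12-hour light cycle and LPS lot, thawing aliquots no more than twice.
2. Randomize mice to LPS or vehicle, each with and without the drug, and code the samples.
3. Give the single 3 mg/kg injection at her usual hour under red light. Follow weight and humane endpoints.
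4. After 24 hours, inject 100 µL of 100 mg/mL sodium fluorescein under the skin.
5. Anesthetize 45 minutes later, obtain serum, and perfuse with cold heparinized PBS. Dissect, weigh and homogenize the cortex.
6. Combine tissue supernatant and 1:200 diluted serum separately with equal volumes of 2% trichloroacetic acid. Refrigerate overnight and centrifuge.
7. Dilute the supernatants 1:1 in borate buffer and read them against standards.
8. Correct for dilution, then divide tissue fluorescein per gram by serum fluorescein per microliter to obtain uptake in µL/g.

The groups receiving no drug will show whether the challenge continues to work. Since potency varies, she should recheck leak and survival when she changes lots.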